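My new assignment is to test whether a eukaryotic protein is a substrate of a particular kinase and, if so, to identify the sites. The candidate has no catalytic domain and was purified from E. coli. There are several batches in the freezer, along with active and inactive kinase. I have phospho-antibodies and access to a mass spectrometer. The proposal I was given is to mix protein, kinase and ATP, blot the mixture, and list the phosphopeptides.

That proposal assumes the protein starts with no phosphate. But E. coli's own kinases can modify serine, threonine and tyrosine, and neither antibodies nor mass spectrometry can tell me when a phosphate was added. I could report a false substrate or miss a real increase. Above all, I need a measured baseline from the same preparation.

1. I'll use one batch throughout, since differences in purification, including phosphatase inhibitors, may change how much phosphate survives.

2. I'll blot it untreated and analyse it by mass spectrometry, allowing phosphate on all three residues. I'll examine each band, because a faster one may be phosphorylated too. The evidence for this background is too thin to say how common it is. If I find none, ordinary controls suffice.

3. If I try removing it, I'll verify the result. Lambda phosphatase may only weaken the signal, and alkaline phosphatases may do nothing visible, so persistence doesn't prove nonspecific binding. I must remove or inhibit the phosphatase before adding kinase.

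4. I'll preferably assay with gamma-labelled radioactive ATP, which leaves old phosphate invisible. Controls will lack substrate, lack kinase or contain inactive kinase.

5. If I use antibodies, I'll add a no-ATP control and divide each unsaturated phospho-signal by the amount of substrate in its lane. Then I'll subtract the no-kinase value from the complete-reaction value. Only a reproducible increase requiring ATP and active kinase counts.

6. I'll map treated and untreated samples together, using unlabelled ATP for those reactions. The kinase gets credit only for sites that appear or increase, and mutating them should reduce new incorporation.

In the report, I'll mark regions without peptide coverage as unknown. I'll list the starting sites separately, since the native organism may never use them, even if prediction software favours them.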